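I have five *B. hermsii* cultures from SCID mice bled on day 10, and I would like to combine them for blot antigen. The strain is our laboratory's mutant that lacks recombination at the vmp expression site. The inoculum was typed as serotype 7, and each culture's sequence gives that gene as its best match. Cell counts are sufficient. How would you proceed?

Go ahead and combine them. With wild-type *B. hermsii*, I would expect most day-10 cultures to contain switched variants, even from SCID mice, and would recommend collecting sooner. Those variants arise through spontaneous gene conversion at the expression site, which your mutant cannot carry out. Your harvest date is therefore fine, and the sequence matches serve as an ordinary identity check. Prepare the lysate by your usual procedure, measure total protein, confirm the expected Vmp by immunoblot, and freeze it in aliquots labeled as serotype 7.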